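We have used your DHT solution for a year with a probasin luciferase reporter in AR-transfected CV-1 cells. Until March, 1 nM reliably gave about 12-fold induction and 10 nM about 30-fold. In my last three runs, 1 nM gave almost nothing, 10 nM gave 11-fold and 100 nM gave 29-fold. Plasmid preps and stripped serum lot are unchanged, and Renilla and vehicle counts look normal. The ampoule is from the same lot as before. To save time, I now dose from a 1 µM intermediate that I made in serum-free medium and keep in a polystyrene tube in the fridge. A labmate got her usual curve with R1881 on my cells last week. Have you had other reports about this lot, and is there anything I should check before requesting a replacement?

The likeliest cause is your 1 µM intermediate. Your curve has shifted about tenfold to the right but still reaches 29-fold, which suggests the cells are getting a tenth of the intended dose. DHT is readily lost to plastic from protein-free medium, and the normal R1881 curve argues against a cell problem. I can't confirm here whether there have been other reports on this lot, but one plate should show whether you need a replacement.

Compare fresh ethanol dilutions from the ampoule with your stored intermediate at 0.01 to 100 nM, including R1881 as a control.

- If fresh DHT restores the curve, discard the intermediate.
- If both DHT curves are shifted, check the ampoule concentration and your calculations for a tenfold slip, then try an unopened ampoule if you have one.
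- If correctly diluted fresh DHT remains weak while R1881 works, send us the lot number and curves with your replacement request.

To keep the time saving, prepare a 1,000-fold stock of each dose in ethanol and store them at −20 °C in glass vials with PTFE-lined caps. Let them warm before opening, then dilute into medium containing stripped serum just before dosing, since serum proteins help keep DHT in solution. Match ethanol at 0.1% in all wells.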